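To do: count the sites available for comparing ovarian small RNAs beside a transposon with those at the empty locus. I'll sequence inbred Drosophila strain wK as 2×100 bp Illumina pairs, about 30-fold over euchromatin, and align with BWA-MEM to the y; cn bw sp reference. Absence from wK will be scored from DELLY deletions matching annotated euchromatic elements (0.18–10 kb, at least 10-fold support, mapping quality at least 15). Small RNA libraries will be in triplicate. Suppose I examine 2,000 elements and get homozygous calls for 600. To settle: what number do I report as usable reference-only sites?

I need to know what a DELLY deletion call physically responds to. It comes from read pairs whose ends map too far apart on the reference, and from split reads joining the two flanks. At an empty site in wK, those reads lie in the flanking DNA, which in euchromatin is usually unique.

Could repetitive reads make a present element look absent? Reads inside a transposon certainly map ambiguously, and that would be serious if I scored absence from lost coverage. But if the element were still there, I would see pairs running from each flank into transposon sequence, with essentially none joining flank directly to flank. A false call would need about ten confidently mapped fragments agreeing on a deletion that matches the annotated element, and too little evidence for the occupied allele to prevent a homozygous genotype. That could happen at a few nested or duplicated loci, but it is implausible for an appreciable share of 600.

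I also wonder about sites still segregating in the inbred strain, since these would contaminate the empty-locus comparison. At 30-fold coverage, an occupied allele at substantial frequency should supply junction reads, and I have kept only homozygous calls. The support threshold is more likely to make me miss real absences, particularly short elements or those with repetitive flanks. That shortens my list without invalidating its members.

I would report 600 usable reference-only sites, or 30% of the 2,000 examined, described as homozygous absences from wK under these criteria. I would not treat the other 1,400 as proven shared insertions. How many of the 600 show flanking small RNAs is then a result for the libraries to supply.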